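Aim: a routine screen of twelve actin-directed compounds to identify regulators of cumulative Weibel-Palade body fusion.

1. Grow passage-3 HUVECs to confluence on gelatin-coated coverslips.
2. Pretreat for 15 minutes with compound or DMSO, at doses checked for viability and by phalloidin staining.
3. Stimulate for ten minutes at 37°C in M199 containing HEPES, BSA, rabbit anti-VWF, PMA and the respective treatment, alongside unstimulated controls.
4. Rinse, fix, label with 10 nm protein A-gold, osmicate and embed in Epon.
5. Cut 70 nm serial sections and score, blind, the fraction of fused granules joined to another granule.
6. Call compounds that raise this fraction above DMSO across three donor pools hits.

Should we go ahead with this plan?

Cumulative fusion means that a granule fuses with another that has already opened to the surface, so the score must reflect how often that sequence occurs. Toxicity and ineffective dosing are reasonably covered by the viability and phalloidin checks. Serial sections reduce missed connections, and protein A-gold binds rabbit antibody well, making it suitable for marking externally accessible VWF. However, the antibody is added to living cells, so could it change the event it marks? VWF is a huge multimer that has to unfurl through a pore, and a bivalent antibody can tie it together as it emerges. The compounds act on the same step, since an actomyosin coat helps squeeze the cargo out after PMA stimulation.

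Two hindrances to one process need not simply add. With actin intact, a granule may empty despite the antibody. With actin disrupted and no antibody, VWF may still escape slowly. With both, it could remain stuck, plausibly preventing the membrane from being retrieved and leaving it able to accept another granule. The joined fraction would then rise only in the drug arms, and I would credit actin with regulating cumulative fusion when the effect depended on my label. DMSO cannot correct for this because it contains only one of the two hindrances, and more donors would just reproduce it.

I cannot say which compounds would be affected, but all twelve are exposed to the risk. I would therefore stimulate without anti-VWF and apply it only after fixation, to unpermeabilised cells, followed by protein A-gold. Sectioning and blind scoring can stay as planned, with hits called against antibody-free DMSO.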